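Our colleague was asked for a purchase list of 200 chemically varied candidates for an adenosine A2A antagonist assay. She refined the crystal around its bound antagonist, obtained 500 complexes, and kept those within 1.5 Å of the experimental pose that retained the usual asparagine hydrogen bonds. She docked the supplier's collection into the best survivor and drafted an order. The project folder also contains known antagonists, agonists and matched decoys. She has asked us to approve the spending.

The order should wait, because it depends on a pocket whose ability to find antagonists is untested. Passing her filters offers little assurance. Refinement favors relatives of the bound compound, which could narrow the purchase, and she may have discarded a better pocket because its ligand was inverted or missed the asparagine.

She should rerank all 500 by normalized docking score plus normalized protein quality and keep around 25. Next, she should describe each by its residue-level interaction fingerprint and cluster on the proportion of a pair's combined interactions that are not shared, beginning at 0.6. The essential step is to test the leading member of each cluster, with solitary and inverted models treated like the rest.

Those models and the crystal should each receive the folder's compounds, with the best of three docking runs counted. She should compare early antagonist retrieval against decoys and against agonists, checking whether one family supplies any gain. Since this approach has had little independent validation, some antagonists should be saved for a final check. She can then rebuild the order using the structures with the broadest coverage, including the crystal if it earns a place.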